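More sulfur can mean a damaged chitosan coating

When N-acetylcysteine (NAC) is coupled with EDC/sulfo-NHS to a chitosan film about 14 nm thick on gold, 8–20 mg/mL NAC leaves the film thinner than buffer alone does. At 12–20 mg/mL, X-ray photoelectron spectroscopy (XPS) also shows much more gold and two to five times as much sulfur as at 4 mg/mL. About half of that sulfur is bound to the metal, giving a peak at 162 eV. The likely explanation is partial loss of chitosan. Reading more sulfur as better grafting would lead you to choose a damaged coating.

Why the film thins is unproven. The thiol could displace chitosan from the gold. Alternatively, NAC could acidify the bath, dissolve some chitosan and then bind the exposed metal.

By default, use 4 mg/mL NAC with 0.2 M EDC and 0.05 M sulfo-NHS in 0.1 M MES at pH 6.5, for 1 h at 37 °C. At this concentration and below, the film is no thinner than a buffer-only control and shows no gold-bound sulfur. Loading is low, however, at about 0.4 atomic percent sulfur.

A workable screen is to reject films that are thinner than the buffer-only control by ellipsometry, show a 162 eV peak, or show clearly more gold than the trace in low-NAC films. Sulfur alone is not enough, since at 8 mg/mL the film thins without a sulfur jump or that peak. Include a control with only EDC and sulfo-NHS too, because these reagents add about 3 nm, which could mask some loss.

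If you need more loading, try 16 mg/mL while measuring the pH of the complete mixture and holding it at 6.5 throughout the hour. Then apply the same screen. If the film passes, keep controlling pH and repeat the concentration series, as 4 mg/mL may not be your limit. If it fails, stay near 4 mg/mL.

These limits apply to NAC on ultrathin chitosan on gold in this buffer. Do not assume that other thiols share them, or that thicker films or other substrates are safe. In those systems, check pH and film integrity across your own concentration series.

Judge loading by the free-thiol peak at 164–165 eV, since total sulfur can include MES residue near 168 eV. Reject damaged films first, and only then choose by thiol loading.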